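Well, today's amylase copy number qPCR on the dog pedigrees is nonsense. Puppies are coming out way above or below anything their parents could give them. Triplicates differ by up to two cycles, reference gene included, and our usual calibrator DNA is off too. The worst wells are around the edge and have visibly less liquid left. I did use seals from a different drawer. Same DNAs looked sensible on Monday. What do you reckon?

That's almost certainly evaporation, and the different seals are the prime suspect. Low volumes around the edge show that liquid escaped, which changes reaction concentrations and fluorescence well by well. Two cycles is about a fourfold difference in apparent quantity, easily enough to produce impossible puppies. With Monday's results sensible, I wouldn't doubt the DNA or pedigrees.

Discard the whole run, including the middle wells, since the calibrator is affected too. Repeat with Monday's seals, or optical qPCR film known to suit your plates. The others may be storage film or need a heat sealer. Press firmly with an applicator, especially around the perimeter, spin the plate, and check that volumes are even before and after cycling. Use a compression pad if your instrument calls for one.

If DNA is precious, first run a plate with only the calibrator in several edge and centre wells. Replicates should agree within about 0.2 to 0.3 cycles. If the edges still lose liquid with the right film, check for a warped plate, the wrong adapter, or a heated lid that isn't clamping or reaching temperature. Inner wells or another machine will get you by meanwhile. If volumes hold but scatter remains, try fresh, well mixed master mix and check the pipette.

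Include a few of Monday's dogs on the repeat to confirm agreement. Bear in mind that at high AMY2B copy numbers, even 0.2 cycles means about 15%, or a couple of copies, so small family mismatches can survive a good run. Any that matter are best settled by ddPCR.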